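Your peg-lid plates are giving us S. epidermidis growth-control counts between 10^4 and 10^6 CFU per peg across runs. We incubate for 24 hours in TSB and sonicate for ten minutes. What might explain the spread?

My first suspect is inconsistent recovery during sonication, followed by variation in the inoculum. A hundredfold spread is more than you should have to accept.

- Bath output varies with position and water level. Degas first, fix both, and keep the water cool. Try 10, 20 and 30 minutes on separate plates, and use the shortest time at which counts plateau. Mix well before diluting, as staphylococci clump.
- S. epidermidis can switch off biofilm production on subculture. Start from a fresh freezer streak, pool several colonies, and confirm the inoculum by plating, aiming for about 10^5 to 10^6 CFU/mL.
- Growth conditions may drift. Use one TSB lot, 150 µL per well and humidified shaking at about 110 rpm. If attachment is weak, try adding 0.25 to 1% glucose.
- Rinsing can strip biofilm. Standardise on one gentle, timed dip in saline, and don't let the pegs dry.

To separate these, stain spare pegs with crystal violet before and after sonication over a few runs. Similar starting biomass with variable residue points to recovery, while variable starting biomass points to growth or rinsing. Include ATCC 35984 as a strong biofilm control.

If recovery stays erratic, snap off pegs and vortex and sonicate them individually in tubes. If growth is the problem even for the control, compare lid lots side by side.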